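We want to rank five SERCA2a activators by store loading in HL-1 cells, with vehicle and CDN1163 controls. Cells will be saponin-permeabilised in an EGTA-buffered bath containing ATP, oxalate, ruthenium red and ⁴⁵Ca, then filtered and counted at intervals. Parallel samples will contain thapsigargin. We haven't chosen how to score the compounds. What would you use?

Before adopting a drug as a benchmark, I ask whether it could boost the measurement by some unrelated action and so diminish its rivals. CDN1163 invites the question because, in intact HL-1 cells treated for 2 h, it slows caffeine half-decay from about 3 s to as much as 50 s, possibly through the Na⁺/Ca²⁺ exchanger. Other activators don't, so that assay calls for vehicle scaling and decay checks.

For slow extrusion to matter, though, an intact surface membrane must confine the calcium being measured. Saponin opens your cytosol to a buffered bath, and you count what the stores retain. Use the conventional analysis: subtract the thapsigargin counts, fit the linear phase of uptake, and divide by protein. Plot stimulation over vehicle against dose, and compare your candidates directly with CDN1163.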